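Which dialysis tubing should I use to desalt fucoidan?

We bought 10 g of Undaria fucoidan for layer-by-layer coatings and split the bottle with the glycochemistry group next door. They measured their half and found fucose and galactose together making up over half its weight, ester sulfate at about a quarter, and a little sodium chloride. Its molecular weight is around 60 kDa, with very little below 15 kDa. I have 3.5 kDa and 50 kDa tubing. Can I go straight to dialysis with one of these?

Yes, use the 3.5 kDa tubing. The 50 kDa cutoff is too close to your average size and risks losing the shorter chains.

Dialysis is wasted effort when a purchased powder has no fucoidan to retain, and a reasonable molecular weight does not exclude that. This is why an uncharacterized lot needs its fucose and sulfate confirmed before any cleanup. Your neighbors have measured both in material from the same bottle, so this is an ordinary desalting job.

Dissolve the powder at about 10 mg/mL in deionized water. Rinse the tubing as its maker directs, and leave slack when filling because the bag will take up water. Dialyze at 4 °C against roughly 100 volumes of gently stirred water. Change the bath two or three times a day until its conductivity stays close to that of fresh water, which usually takes about two days.

Freeze-dry the contents, record the recovery and make your coating solutions by mass. Keep the other group's data with the lot number for your write-up.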